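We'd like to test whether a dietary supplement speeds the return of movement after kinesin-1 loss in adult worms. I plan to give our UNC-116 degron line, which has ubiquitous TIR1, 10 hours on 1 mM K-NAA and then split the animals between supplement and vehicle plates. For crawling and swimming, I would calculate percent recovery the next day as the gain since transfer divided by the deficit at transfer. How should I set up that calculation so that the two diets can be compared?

Change the calculation first, because it assumes that the worms are at their worst at transfer. After this pulse, crawling is slow but swimming appears unaffected. A day later, crawling is normal and swimming is strongly impaired. For swimming, you would divide a negative gain by a deficit near zero. For crawling, both diets could score 100% simply because it recovers anyway.

1. Keep the pulse at 10 hours or less, since protein recovery is minimal after 24. A 3-hour pulse permits partial protein recovery but may leave no defect to study.

2. On each diet, include age-matched untreated degron worms and pulsed TIR1-only worms.

3. Blot UNC-116 and score both behaviours at removal and after 24 and 48 hours on auxin-free plates. Add earlier washout times to compare how quickly crawling returns.

4. At each time, calculate relative performance as the mean for pulsed degron worms divided by the mean for untreated degron worms of the same age and diet. Compare these curves between diets across independent batches, keeping the behaviours separate.

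5. Inspect the raw control values. If they fall, deal with ageing, leaky degradation or auxin toxicity before judging the supplement.

6. Because your claim concerns timing, map onsets under continuous auxin in adults on both diets. Cover 1–24 hours, with staggered starts so that everything is assayed within about an hour. Onset order need not predict recovery order.

7. Interpret the curves with the blots. Where protein stays low, you are testing the diet during continued partial depletion, so try a shorter pulse or lower dose too. Where a defect outlasts the protein's return, suspect lasting damage.

It is not known whether the late swimming failure reflects prolonged shortage or damage from the pulse, so a benefit would not by itself show repair. Claim faster recovery only for a behaviour that becomes impaired on both diets and regains control levels sooner with the supplement.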